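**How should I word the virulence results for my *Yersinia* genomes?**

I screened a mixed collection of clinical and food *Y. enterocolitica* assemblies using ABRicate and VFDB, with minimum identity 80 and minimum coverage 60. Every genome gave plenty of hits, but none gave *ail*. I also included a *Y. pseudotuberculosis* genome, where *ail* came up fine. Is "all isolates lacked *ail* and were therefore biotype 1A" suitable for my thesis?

**Best answer:** Your results do not support that sentence yet. You could get exactly this output even if every isolate carried *ail*. The database may represent the gene with another species' version, too different from yours to reach 80% identity. That cause is likely rather than proven, but either way, neither your other hits nor your control shows that *Y. enterocolitica ail* is detectable.

Download a known *ail*-positive *Y. enterocolitica* genome, such as a biotype 4 strain, and rerun your command unchanged. No hit means you must discard the negatives. Check the species in the database entry's header too.

Then annotate your genomes, for instance with Bakta, and verify each candidate by alignment to the same-species gene, as OmpX relatives can be labelled similarly. Look especially hard at apparent negatives with *ystA* or virulence plasmid genes.

For now, write: "Screening yielded no *ail* matches, but it was not validated for this species, so carriage is unknown." Assign biotypes using additional evidence, because *ail* alone cannot settle them and some 1A strains carry it.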